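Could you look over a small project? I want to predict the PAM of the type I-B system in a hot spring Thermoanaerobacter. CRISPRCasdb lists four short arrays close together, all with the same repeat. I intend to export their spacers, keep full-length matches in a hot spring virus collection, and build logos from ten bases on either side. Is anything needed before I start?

Distinct spacers come from different pieces of foreign DNA, so their ends should vary. A block shared by nearly all of them marks repeat sequence assigned to the spacers. CRISPRCasdb has this error in a cluster of short type I-B arrays in Leptospira interrogans serovar Lai. Nobody knows its frequency elsewhere, and your four arrays could agree while all being wrong.

About eight extra bases can make real targets fail your full-length filter. On the PAM side, they also push your flank past the motif.

Pool the spacers, drop duplicates and orient them alike. Stack them by their left ends, then their right ends. Compare the repeat with a characterized relative on both strands.

If nearly all share a terminal block, especially one completing that relative's repeat, move it into the adjoining repeat. Extend the outermost repeat that receives nothing equally into the flanking DNA. This restores the full repeat, though its advantage over an uncorrected search is unmeasured. Then search and take flanks from the new boundaries. If both ends vary, use the export unchanged.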